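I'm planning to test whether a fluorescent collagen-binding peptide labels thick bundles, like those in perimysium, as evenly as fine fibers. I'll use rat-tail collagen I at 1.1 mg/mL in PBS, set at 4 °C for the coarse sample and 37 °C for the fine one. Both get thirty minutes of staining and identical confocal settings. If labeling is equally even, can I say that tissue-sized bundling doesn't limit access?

Best answer: Your coarse sample is defined by its recipe, while your claim concerns a physical size. A treatment can enlarge a self-assembled structure and still leave it short of the range you care about. A null result then says little, because any effect that begins at larger sizes has never had a chance to appear.

For you, that treatment is chilling. It does enlarge collagen fibers, but perimysial fibers exceed 1 µm in width and can run beyond 60 µm. If the peptide struggles only in bundles thicker than yours, you'd declare it unbiased and later undercount collagen in muscle.

With rat-tail collagen, crowding by 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy gives long, thick bundles that 4 °C gelation doesn't match. That means about 200 mg/mL final, though you should bracket the figure because it depends strongly on the assumed molecular radius. Prepare the PEG at double strength in PBS, add an equal volume of 2.25 mg/mL collagen at pH 7.5, and leave it for an hour at 37 °C. Wash twice with PBS before staining.

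Don't substitute a heavier PEG, which gives shorter, thinner fibers at the same occupancy, possibly because of its viscosity. Keep your plain warm gel as the finest sample. Then confirm the bundle sizes by reflectance against confocal images of Picrosirius red-stained muscle, and limit your claim to the widths you actually tested.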